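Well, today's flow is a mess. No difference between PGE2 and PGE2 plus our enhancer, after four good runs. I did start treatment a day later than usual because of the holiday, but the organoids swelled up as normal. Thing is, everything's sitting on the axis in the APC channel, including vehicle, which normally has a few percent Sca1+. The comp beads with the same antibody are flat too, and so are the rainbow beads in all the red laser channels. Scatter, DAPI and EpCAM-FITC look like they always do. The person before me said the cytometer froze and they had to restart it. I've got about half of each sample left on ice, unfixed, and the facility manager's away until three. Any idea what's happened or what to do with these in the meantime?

The red laser probably didn't come back after the restart, or its delay is wrong. Flat rainbow beads rule out your staining and late treatment as the cause.

- Keep the samples dark and on ice. They should last until three.
- Check that the laser is enabled. If permitted, do a full restart, allow 20 to 30 minutes of warm-up and run the QC beads, which often resets the delay. Leave alignment to the manager.
- Once the red bead peaks return, filter the samples and run vehicle first.
- If they don't, borrow another cytometer, bringing your compensation controls.

If nothing is available today, wash out the DAPI, stain with fixable viability dye, fix in 2% paraformaldehyde for 15 minutes, then wash and refrigerate until tomorrow.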